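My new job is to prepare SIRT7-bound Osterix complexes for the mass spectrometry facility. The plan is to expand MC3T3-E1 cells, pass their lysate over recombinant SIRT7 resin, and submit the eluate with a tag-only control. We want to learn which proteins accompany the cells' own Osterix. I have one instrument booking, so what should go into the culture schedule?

I need a nicotinamide treatment before harvest. SIRT7 resin collects native Osterix from MC3T3-E1 cells given this sirtuin inhibitor while alive, but little from untreated ones, so routine cultures could waste my booking. Strong binding by Osterix overexpressed in untreated HEK293T cells is no reason to skip it.

My provisional dose is 10 mM for 24 hours, borrowed from conditions that boost Osterix acylation in primary osteoblasts. I will blot a small eluate for Osterix, adjust if needed, and then pretreat every dish destined for the facility.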